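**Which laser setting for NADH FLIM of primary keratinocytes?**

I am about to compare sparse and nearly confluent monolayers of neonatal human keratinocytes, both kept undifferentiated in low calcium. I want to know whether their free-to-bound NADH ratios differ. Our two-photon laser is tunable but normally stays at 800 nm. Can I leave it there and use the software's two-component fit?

Try a single wavelength in the 720–750 nm range, detect near 470 nm, and check that choice with an excitation sweep. These cells go from about 1 ns mean lifetime at 725 nm to about 1.5 ns at 810 nm. Keratin posing as bound NADH is the probable reason, and a tidy fit won't alert you.

At both densities, take the same fields through 725, 750, 780 and 810 nm, finishing with another 725 nm image to catch photodamage. Keep power and pulse width equal and photon counts similar. Do likewise with fibroblasts in the same buffer.

If amplitude-weighted lifetime goes up only in the keratinocytes, you have detected the problem without identifying the fluorophore, and should work below the upturn. If both go up, or yours stay near 1.5 ns, you can't tell, so assume interference. Short, steady values let you analyse normally at 725–750 nm.

Nobody has established that shorter excitation improves the metabolic estimate in cells. Label your ratios "apparent", and back up any density effect with oxygen consumption.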